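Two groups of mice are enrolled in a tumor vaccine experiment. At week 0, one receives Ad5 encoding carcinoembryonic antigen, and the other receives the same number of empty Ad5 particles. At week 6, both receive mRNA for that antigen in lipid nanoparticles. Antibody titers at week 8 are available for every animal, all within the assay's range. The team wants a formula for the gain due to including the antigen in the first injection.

Start from what makes up a final log titer.

1. Let m be the mean log titer that the second injection would produce after buffer alone.

2. Let v be the change caused by earlier exposure to the vector itself. The empty-vector group then has mean C = m + v.

3. Let p be the further change caused by including the antigen in that first injection. The primed group has mean A = m + v + p.

4. Subtraction gives A − C = p, whereas the total benefit of the first injection is A − m = v + p. The two differ by v.

5. Ask what could make v large. When Ad5 also delivers the second dose, immunity to the vector usually reduces or abolishes antibody and CD8 responses to its cargo. Then v is negative, A − C overstates the total benefit, and a buffer-first group is needed as the primary comparator. Results for repeated Ad5 are inconsistent across labs, with antibodies sometimes rising, so anyone using that design should measure C − m for each readout.

6. Apply this to the present schedule. The week 6 dose is mRNA in lipid nanoparticles, which contain no adenoviral proteins for anti-Ad5 antibodies or T cells to recognize. That source of suppression is absent. Any lingering nonspecific effect of Ad5 is shared by both groups, and the team has asked for p. The ordinary empty-vector comparison is therefore correct.

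7. Calculate d as the primed group's mean log10 titer minus the control group's. With standard deviations sA and sC and group sizes nA and nC, its standard error is SE = √(sA²/nA + sC²/nC).

8. Form the 95% interval d ± t × SE, taking t from Welch's degrees of freedom. Report 10^d as the fold gain, and raise ten to each limit to obtain its interval.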